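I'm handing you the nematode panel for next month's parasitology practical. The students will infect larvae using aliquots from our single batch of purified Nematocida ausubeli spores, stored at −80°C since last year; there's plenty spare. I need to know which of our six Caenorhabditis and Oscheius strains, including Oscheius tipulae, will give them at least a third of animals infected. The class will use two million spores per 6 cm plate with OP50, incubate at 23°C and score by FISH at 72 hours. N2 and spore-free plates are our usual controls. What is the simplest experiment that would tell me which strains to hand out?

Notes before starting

What I need is a yes or no for six strains under one fixed set of conditions. I could try guessing from host range, since N. ausubeli infects C. elegans well and Oscheius tipulae may well resist it. But susceptibility varies between strains, and a guess will not place any of them relative to one third. Running the class protocol once would answer that directly.

Could a year in the freezer mislead me? The spores may have lost some potency, but the students will draw on the same batch, so whatever remains is exactly what I want to test. Another month at −80°C should change little, and a freshly thawed aliquot matches what they will get. N2 will expose a dead batch. A dose series would be useful only if we were choosing the dose, and that is already fixed.

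A negative Oscheius result could mean poor spore uptake, failed invasion or clearance before scoring. Those differences would matter in a host range study, but each gives a student the same uninfected worm. The same goes for weaker probe penetration, provided I use the class fixation and staining. I see no reason to add early time points or another detection method.

The 72 hours deserves a little more thought. At 23°C the faster strains will have reproduced, and newly hatched, mostly uninfected offspring could pull the percentage down. The original animals will be much larger, though, so they are easy to tell apart. I just need to count those and put the same rule on the class sheet.

I will infect larvae of all six strains this week, on duplicate 6 cm OP50 plates with two million spores each, alongside N2 and the spore-free controls. After 72 hours at 23°C, I will score about a hundred original animals per strain by FISH and hand out those clearly above a third. I am confident that this single run is enough to make the choice.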